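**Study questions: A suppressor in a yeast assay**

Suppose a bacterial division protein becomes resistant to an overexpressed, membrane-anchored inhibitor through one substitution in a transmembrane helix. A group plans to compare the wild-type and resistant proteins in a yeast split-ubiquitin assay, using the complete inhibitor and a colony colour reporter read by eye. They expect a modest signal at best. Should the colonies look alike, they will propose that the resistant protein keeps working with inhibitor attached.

The substitution lies in the membrane, where the inhibitor's anchor could bind, and the only evidence for attachment would be a modest colour.

**1. Would matching colonies establish tolerance?**

No. In the bacterial two-hybrid, *B. subtilis* FtsW V204F and P206L look like wild type against whole YneA, although they associate more weakly with its transmembrane segment and lose visible recruitment of the overexpressed inhibitor. If that mismatch arises from the proteins themselves, it could follow them into another reporter system.

**2. What should the group measure?**

They should first image tagged inhibitor with a separate division marker in the original bacterium, with the substitution at its native locus, equal induction, and a blot for intact, similarly abundant fusion. They should then seek a stable fragment that localizes alone, toxic or not. Any such fragment is worth trying against both targets, alongside complete inhibitor and negative controls.

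**3. Which result decides the proposal?**

Persistent recruitment justifies investigating tolerance or activation. With normal rings, diffuse inhibitor and reduced fragment binding, they should drop tolerance and propose impaired recruitment.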